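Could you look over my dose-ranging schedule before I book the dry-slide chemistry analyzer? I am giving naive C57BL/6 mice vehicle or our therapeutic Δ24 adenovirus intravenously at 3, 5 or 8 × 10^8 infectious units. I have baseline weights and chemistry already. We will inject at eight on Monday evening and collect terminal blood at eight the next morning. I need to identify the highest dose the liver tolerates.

Keep Tuesday's 12-hour collection, but add matched cohorts, vehicle included, for 48–72 hours. Compare ALT, AST and LDH with vehicle at each time before accepting any dose. Tuesday's sample catches the rise accompanying capsid-associated Kupffer cell death. Injury linked to hepatic viral gene expression comes later and may be serious, so monitor through 72 hours with preset humane endpoints. Certain Δ24 vectors cause only the first rise in BALB/c mice, but reports conflict and your strain differs. Confirm your timing with a small pilot spanning 6–72 hours.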